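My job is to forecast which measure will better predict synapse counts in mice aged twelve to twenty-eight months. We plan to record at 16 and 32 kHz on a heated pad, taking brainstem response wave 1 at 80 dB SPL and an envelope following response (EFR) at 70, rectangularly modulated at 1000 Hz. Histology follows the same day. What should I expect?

One contestant gets only a very strong input. That can override unrelated differences in sensitivity, but it may also blur the deficit of interest. Lost fibers may matter more for softer sounds, and a loud tone recruits regions beyond the one we count, though the explanation is unsettled.

So I expect the EFR to win, and us to be tempted to call it the inherently better method. Yet for broad, age-related loss in mice, wave 1 at 60 dB SPL roughly equals the best EFR, and beats both 80 dB and growth slopes despite uneven outer hair cell function.

I'll ask for 60 dB recordings, confirm that the worst ears give a measurable wave, and average longer before raising the level. With each level cross-validated separately, grouped by mouse, I expect errors near two synapses for both the softer tone and the EFR.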